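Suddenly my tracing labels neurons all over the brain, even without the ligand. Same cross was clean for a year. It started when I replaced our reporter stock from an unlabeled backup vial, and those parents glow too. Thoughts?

The backup vial is almost certainly the wrong stock or a contaminated one. The parents glow before you cross them, so the signal comes in with those flies. These are the possibilities, likeliest first.

1. It is a different line, or has picked up a driver. A reporter combined with a broad driver, or a constitutive fluorescent transgene, would give this result. Uniform glow suggests the wrong stock, while a mix of bright and dark flies with inconsistent markers suggests contamination. Either way, replace it.
2. It is a leakier version of your reporter, such as another insertion site or a build that also carries the receptor. Receptor can activate without ligand, particularly at high dosage. The fix is to get the exact version you used before.
3. The reporter has permanently switched on, which applies only if it uses a recombinase and a stop cassette. Germline excision is inherited, so you would need an unexcised copy.

For a quick check, compare eye color and balancer markers with your records, then image five to ten backup brains unstained beside wild type at your usual settings. PCR for the reporter, receptor, common drivers and any stop cassette should separate these causes in a day or two.

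I would request a verified copy today from the source lab or stock center, and look through old vials for survivors of the original. Before resuming, confirm that the new stock is dark on its own, that the cross without ligand is clean, and that a known positive cross gives the old pattern.

If the line is irreplaceable, set up about ten single males with balancer virgins, establish lines, and keep those that are dark but still respond to the appropriate driver. Allow two or three generations, and rebuild from the component stocks if none pass.

Meanwhile, quarantine the backup and set aside data collected since the swap. Your earlier results are unaffected.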